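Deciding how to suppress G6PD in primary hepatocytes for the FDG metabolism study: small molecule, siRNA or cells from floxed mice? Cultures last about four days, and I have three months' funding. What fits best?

I'd use siRNA, with a short inhibitor treatment for comparison. It fits your budget period and is easier to interpret than a drug alone. The main risk is that existing G6PD protein outlasts your cultures, so test that first.

1. Spend the first two or three weeks on a pilot. Plate on collagen, allow four to six hours for attachment, then transfect two independent siRNAs separately at 10 to 25 nM with RNAiMAX or similar. Include a non-targeting control, and add any matrix overlay afterwards.

2. Measure protein and activity at 48, 72 and 90 hours, correcting activity for 6PGD. Aim for at least 80% loss, because G6PD has considerable spare capacity. Keep insulin and glucose constant, since they influence its expression.

3. Label with FDG at the earliest time that gives good knockdown, probably 72 hours, using at least three independent preparations. Check viability, and report absolute metabolite activity per milligram of protein as well as percentages.

4. In parallel wells, try G6PDi-1 at 10 to 50 µM for one to two hours, keeping it present during labelling because it is reversible. Hepatocytes may clear it, and inhibition measured with glucose-6-phosphate needs confirming with FDG-6-phosphate. In some cancer cells it raises FDG uptake and oxidised FDG products, whereas G6PD knockdown lowers those products. This may not hold in hepatocytes, so check the direction against your siRNA wells. Avoid DHEA, which is rapidly metabolised and has many other effects.

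Floxed mice become the best choice if you already have the animals and approvals. Give AAV8-TBG-Cre, typically 1 × 10^11 genome copies intravenously, and isolate cells two to three weeks later, so the protein is already depleted at plating. Importing or breeding the line would use up your three months. If knockdown is poor and you have no mice, fall back on G6PDi-1 and describe the results as pharmacological, since they may run opposite to G6PD loss.

Before ordering anything, check that untreated cells make measurable downstream metabolites on day three. Hepatocytes release FDG through glucose-6-phosphatase and are rich in H6PD, which may keep oxidising FDG-6-phosphate despite good G6PD suppression. If the products persist, knock down H6PD separately.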